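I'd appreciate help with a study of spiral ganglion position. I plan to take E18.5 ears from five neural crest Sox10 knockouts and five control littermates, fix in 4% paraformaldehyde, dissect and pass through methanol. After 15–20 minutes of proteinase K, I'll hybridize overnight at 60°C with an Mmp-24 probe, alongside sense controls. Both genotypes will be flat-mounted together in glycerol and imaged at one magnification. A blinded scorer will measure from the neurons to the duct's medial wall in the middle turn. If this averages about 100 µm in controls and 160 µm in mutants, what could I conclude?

The detail that stands out is that you are measuring a distance in a flattened, protease-treated piece of a coiled organ. Neural crest Sox10 mutants lack normal peripheral glia, so their ganglion region might yield differently under a coverslip, and it is reasonable to ask whether that could widen the gap.

It would have to be a very large effect. Going from 100 to 160 µm requires 60% more stretch in mutants than in controls. For tissue of constant volume, that means roughly 40% more loss of thickness if it spreads only radially, or roughly 60% if it spreads in both directions. Such specimens would look obviously squashed, with a distorted duct and ganglion. Your ears are fixed before dissection, processed alike and mounted together, and you are measuring the same turn in each. Mounting could add scatter or a modest bias, but it is an implausible source of a difference this large. Blinded scoring and the sense controls also support your placement of the neuronal boundary.

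Provided that the difference is consistent across animals, counting each embryo once to give five per genotype, you could conclude that middle-turn spiral ganglion neurons lie about 60 µm farther from the duct's medial wall in mutants at E18.5. Sox10 function in the neural crest lineage is therefore needed for normal positioning of the ganglion relative to the duct.

Because these neurons come from the otic placode, while their glia come from the neural crest, the natural interpretation is an indirect effect in which glia help the neurons to settle in the right place. A single stage does not tell you whether the neurons migrated too far or failed to hold their position as the cochlea grew, but it does establish that they are displaced.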